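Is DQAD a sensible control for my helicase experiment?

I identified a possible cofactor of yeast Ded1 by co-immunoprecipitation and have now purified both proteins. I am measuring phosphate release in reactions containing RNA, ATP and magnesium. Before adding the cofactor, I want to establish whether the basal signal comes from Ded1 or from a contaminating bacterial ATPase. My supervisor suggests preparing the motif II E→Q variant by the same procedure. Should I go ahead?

Yes, make it. That substitution becomes risky when you assume it will trap protein partners, since it can weaken their binding even while RNA stays bound. Your readout is phosphate release by Ded1 alone, so you only need the mutation to cripple hydrolysis. Purify both versions identically, assay equal concentrations, and subtract a no-enzyme blank. Keep the magnesium, which catalysis requires. If the mutant's rate falls close to background, that supports assigning the activity to Ded1. If substantial activity remains, check the preparations for contamination.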